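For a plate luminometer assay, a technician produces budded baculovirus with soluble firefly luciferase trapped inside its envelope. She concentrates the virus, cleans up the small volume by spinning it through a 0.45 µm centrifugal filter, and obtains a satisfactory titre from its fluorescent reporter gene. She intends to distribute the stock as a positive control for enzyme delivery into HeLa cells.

**Does the titre qualify this control?**

No. A concentrate that has crossed a filter can transfer genes almost normally yet deliver far less free enzyme.

**How should she make it?**

She should filter only the unconcentrated supernatant, then pellet, resuspend and aliquot under aseptic conditions, testing for contamination by culture.

**How can she evaluate her spin device?**

Its effect needs measuring directly. She should split an unfiltered concentrate, process half, and apply equal, non-saturating transducing doses. Less light from washed cells after four hours, with comparable reporter expression next day, points to lost enzyme.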